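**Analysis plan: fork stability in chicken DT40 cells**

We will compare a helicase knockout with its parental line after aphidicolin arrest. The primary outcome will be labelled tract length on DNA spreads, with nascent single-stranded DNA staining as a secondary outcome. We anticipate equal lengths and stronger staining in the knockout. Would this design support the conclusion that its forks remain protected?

Length alone would not support it. In human MRC5SV40 fibroblasts under hydroxyurea and RAD52 inhibition, the same pattern conceals MRE11-dependent shortening that an S1 nuclease protocol detects. For DT40 cells, this is a risk to check.

Both lines will therefore undergo direct spreading, permeabilisation with mock digestion, and permeabilisation with S1 (20 U/mL, 37°C, 30 minutes). Knockout-specific shortening that first appears in the mock will point to handling. If it requires S1, we will report single-stranded DNA missed by direct spreading and withhold the claim of protection.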